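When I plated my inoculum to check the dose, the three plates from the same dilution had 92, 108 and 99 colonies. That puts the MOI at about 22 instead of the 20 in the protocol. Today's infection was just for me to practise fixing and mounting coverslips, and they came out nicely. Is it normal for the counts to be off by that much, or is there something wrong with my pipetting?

Yes, that's normal, and nothing here suggests a pipetting problem.

- Your plates average about 100 colonies, where chance alone gives a standard deviation of about 10. Counts of 92, 108 and 99 are as close as you could expect.
- An MOI of 22 is only 10% above target. Estimating bacterial numbers from OD is often further off than that, and your cell count has similar uncertainty.

The difference has no bearing on fixing and mounting practice, so write down 22 and keep your technique as it is. For real experiments, carry on plating the inoculum and recording the actual MOI. I'd only revisit the OD conversion or dilutions if you were repeatedly out by around twofold.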